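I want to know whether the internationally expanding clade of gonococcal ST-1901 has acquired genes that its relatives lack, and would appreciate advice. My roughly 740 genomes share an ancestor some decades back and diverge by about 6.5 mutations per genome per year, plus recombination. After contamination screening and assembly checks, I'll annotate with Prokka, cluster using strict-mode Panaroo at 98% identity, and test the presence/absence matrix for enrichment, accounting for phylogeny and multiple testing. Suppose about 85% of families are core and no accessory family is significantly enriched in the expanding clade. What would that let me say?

Could the 98% cutoff be splitting alleles into separate families? Decades at your mutation rate give a few hundred changes across 2.2 Mb, far below 2%. Recombination can push some loci further, but Panaroo merges divergent variants sharing a neighbourhood, and leftover splits would tend to create apparent clade differences, which you haven't found.

Read the raw clade frequencies alongside the test, since phylogenetic correction can discount a single gain at the clade's base. Provided no family is largely confined to that clade, you can say that the lineage has a mostly conserved gene repertoire, with no evidence that distinctive gene acquisitions accompanied the expansion.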